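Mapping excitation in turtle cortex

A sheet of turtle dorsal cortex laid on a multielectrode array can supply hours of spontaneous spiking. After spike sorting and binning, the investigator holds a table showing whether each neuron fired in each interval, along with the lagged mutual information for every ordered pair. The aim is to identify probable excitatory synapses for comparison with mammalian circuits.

High information alone is insufficient, because even excitatory cells can predict one another's silence, and such pairs are usually unconnected. Count the four combinations of source state and next-bin target state, writing 1 for firing. Retain a pair only when n11·n00 exceeds n10·n01. Where negative pairs crowd the top scores, this can increase recovery severalfold at equal precision.

A mismatched lag can also make true synapses negative. With precise timing and varied delays, first scan lags in roughly 1 ms bins and take each sign at the cross-correlation peak. Check this untested combination on simulated networks.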